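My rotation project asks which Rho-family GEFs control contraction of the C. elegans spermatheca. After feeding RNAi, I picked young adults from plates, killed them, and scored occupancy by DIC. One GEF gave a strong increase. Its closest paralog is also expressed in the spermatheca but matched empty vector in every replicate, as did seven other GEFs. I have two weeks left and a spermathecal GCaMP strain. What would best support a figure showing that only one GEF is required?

The word "only" depends on your eight negatives, so give them the microscope time, starting with the paralog. Worms taken from plates can show control occupancy even when most of their transits would fail under immobilization. Body wall contractions may make up for a feeble spermatheca, so another replicate count would not settle this.

First mount vector-fed young adults alive on 5% agarose with 0.05 µm polystyrene beads, and confirm that they nearly always complete transit. Then film each knockdown's first ovulation at one frame per second, stopping at exit or 30 minutes. Your GCaMP strain will add calcium information. Score trapping, return to the gonad arm, and retention with an open valve as failures. Collect five movies per gene, and ten or more if any is abnormal. Compare failures by Fisher's exact test, and compare entry, dwell, and exit times.

Show counts and movies together, marking unfilmed GEFs unresolved and noting that knockdown may be partial. Assistance from movement has not been tested directly, so label any additional hit as defective under immobilization.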